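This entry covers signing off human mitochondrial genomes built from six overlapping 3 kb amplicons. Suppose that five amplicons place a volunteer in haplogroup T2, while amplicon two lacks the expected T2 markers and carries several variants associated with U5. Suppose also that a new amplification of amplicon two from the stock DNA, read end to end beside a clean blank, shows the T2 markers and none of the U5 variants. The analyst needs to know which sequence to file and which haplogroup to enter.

Replace amplicon two and enter T2.

A single conflicting amplicon calls for wider work when its variants come back from the stock. In that case it can be the only part of the assembly that belongs to the volunteer, so an informative segment from the other five must be retested, and a contradiction there means resequencing everything. Here the variants have disappeared. The stock itself shows T2 markers in the disputed region, independently agreeing with the rest of the genome. This is the usual outcome, in which the odd amplicon was wrong.

1. Review the new traces at every disputed position. The correction should rest on clear base calls for both the restored T2 markers and the lost U5 variants.
2. Remove all reads of the original amplicon two from the working assembly. Editing only the conspicuous positions could leave behind other variants that do not belong to this volunteer.
3. Insert the entire new amplicon and align its ends with amplicons one and three. This is the normal assembly check that the joins are complete and the shared bases agree.
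4. Rebuild the consensus and regenerate the variant list. Any list made from the earlier assembly still contains the faulty calls.
5. Run the haplogroup assignment on the corrected consensus. The filed result must correspond to the filed sequence.
6. Archive the old reads as superseded, together with the new reads and the blank result. A later reader can then see why the sequence changed.
7. Describe the original amplicon as not matching the stock. Confusion with another sample is a likely explanation, but the repeat does not prove it, and the correction is the same whatever the source.

Keep the other five amplicons as they are, and release the corrected genome as T2.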